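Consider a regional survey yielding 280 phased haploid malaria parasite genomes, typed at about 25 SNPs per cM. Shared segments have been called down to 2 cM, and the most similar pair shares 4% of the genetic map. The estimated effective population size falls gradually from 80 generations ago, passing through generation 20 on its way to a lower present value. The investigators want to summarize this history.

When samples include immediate relatives, segments younger than 1.5 generations can deepen an IBDNe dip near generation 20 despite accurate calls. Removing them helps greatly in simulations but is difficult in field data, and longer cutoffs retain them while harming older estimates. Reports of this effect are mixed, so check each dataset, starting with pairwise shared length divided by map length.

Here the maximum is 4%, far below the quarter to half typical of siblings. No pruning is needed. Keep every genome and the 2 cM minimum, and report the broad decline with its confidence intervals.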